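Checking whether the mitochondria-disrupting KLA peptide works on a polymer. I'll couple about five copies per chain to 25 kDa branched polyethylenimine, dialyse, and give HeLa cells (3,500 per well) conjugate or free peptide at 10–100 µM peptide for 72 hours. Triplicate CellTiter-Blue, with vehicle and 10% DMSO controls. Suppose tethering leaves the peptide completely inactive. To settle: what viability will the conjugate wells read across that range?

An inactive peptide would leave viability near 100% only if the carrier were harmless, so I need the polymer dose. At five peptides per chain, 10–100 µM peptide means 2–20 µM polyethylenimine. At 25 kDa, that is 50–500 µg/mL.

Branched polyethylenimine of this size damages plasma and mitochondrial membranes on its own, typically halving viability at roughly 10–30 µg/mL within a day or so. Even my lowest dose exceeds that, and I'm exposing sparse cells for 72 hours. Coupling will barely soften it, because five attachments use only a few of roughly 580 nitrogens per chain, and KLA is itself cationic. Dialysis removes small reagents but retains the polymer.

Neither control would expose this. Vehicle defines full viability, and 10% DMSO only shows that the assay detects killing. Free KLA enters cells poorly and should be much less toxic, so the comparison would look like a striking gain in activity from tethering.

I need polymer alone and a conjugate of an inactive, similarly charged peptide at matched polymer concentrations, titrated down to well below 1 µM peptide. A less toxic scaffold would give a better window for seeing any KLA effect.

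As planned, the conjugate wells will read close to zero viability across the range, with perhaps a little survival at 10 µM, even though the peptide is doing nothing.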